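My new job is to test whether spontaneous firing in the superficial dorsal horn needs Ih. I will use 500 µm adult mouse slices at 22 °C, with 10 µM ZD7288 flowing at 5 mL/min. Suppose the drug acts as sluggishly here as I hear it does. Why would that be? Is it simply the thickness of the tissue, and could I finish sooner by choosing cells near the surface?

The effect itself is real: in these slices, near-complete block of Ih can take well over an hour. Its cause is unsettled. The drug may move slowly through the tissue, or it may be slow to reach its site inside the cell. Tetrodotoxin at 0.5 µM and synaptic blockers work within 30 minutes here, so not every drug is held up this long, but that doesn't tell me what delays this one.

I therefore can't count on surface cells to save time, or on thinner slices or a warmer bath. If I stop at 20 minutes and a cell is still firing, it could be running on the Ih I have left unblocked.

I'll start by following the current in a few voltage-clamped cells at my normal depth, temperature and flow, some with drug and some with vehicle. From −62 mV, I'll give a 1.5-second step to −132 mV every five minutes and take steady-state minus instantaneous current. I want an endpoint with almost no Ih in drug and steady Ih in vehicle, and I expect 90 minutes to provide it.

For firing, I'll apply 5 µM NBQX and 20 µM picrotoxin for half an hour, with the final five minutes as control. Then I'll add ZD7288 on top for 90 minutes and count spikes over the final five. Anything at or below a fifth of control is inhibited. Evoked spikes stay out of that calculation, because the drug can increase them.

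Two hours leaves room for rundown, so I need equally long vehicle recordings of firing too. Those won't exclude off-target action, which means I'll describe silencing as support for Ih dependence rather than proof.

None of this requires me to explain the delay first. I'll keep my usual recording depth and book two hours of recording per slice.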